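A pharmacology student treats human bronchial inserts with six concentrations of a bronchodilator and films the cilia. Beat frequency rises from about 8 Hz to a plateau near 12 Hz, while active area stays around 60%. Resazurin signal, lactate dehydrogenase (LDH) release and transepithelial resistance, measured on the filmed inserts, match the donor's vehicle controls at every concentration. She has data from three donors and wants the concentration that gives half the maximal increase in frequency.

Question 1. When can a large active area give false confidence in a frequency reading, and is this such a case?

Answer. It can do so when some doses kill the tissue. Area and frequency are extracted from the same pixel fluctuations, so both can remain substantial or rebound in a culture that is mostly dead. Loose cells or debris might supply that movement, although the cause is uncertain. Here, metabolism, enzyme leakage and barrier function are all at control levels in the very inserts that were filmed. No concentration is cytotoxic, so she can read the increase as stimulation of living cilia.

Question 2. How should she obtain the half-maximal concentration?

Answer. She should use the ordinary analysis. First, she accepts fields whose active area is above the noise floor and whose videos show beating. Next, she averages the accepted fields within each insert, because fields from one insert are not independent replicates. She then expresses each insert's frequency as a percentage of the vehicle mean for that donor and run. For each donor, she fits response = baseline + (maximum − baseline)/(1 + (EC50/concentration)^h), where h describes steepness and EC50 is the half-maximal concentration. Finally, she inspects the residuals, confirms that the tested range covers the rise and plateau, and averages the three log EC50 values, converting the mean and its confidence limits back to concentrations.

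Question 3. Should she drop the top concentrations as a precaution, and what belongs in her report?

Answer. She should keep all six. The highest ones come from healthy tissue and define the plateau, so removing them would weaken the estimate. Trying several viability cutoffs would add nothing, because the same inserts would pass each time. Her report should give the EC50 with its interval, the maximal increase and the stable active area, with one sentence stating that the health assays were unchanged throughout the range.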